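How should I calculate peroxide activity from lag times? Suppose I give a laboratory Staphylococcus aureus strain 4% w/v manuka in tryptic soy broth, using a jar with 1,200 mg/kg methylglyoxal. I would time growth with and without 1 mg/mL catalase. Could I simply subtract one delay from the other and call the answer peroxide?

That subtraction could overestimate it. Even without honey, 1 mg/mL catalase usually removes some of the delay that reagent methylglyoxal (MGO) causes in broth. Whether honey's own MGO responds likewise is not established.

Run replicates of 48 mg/L MGO with and without the enzyme. If they show a gap larger than replicate scatter, try a range from your honey gap minus the MGO gap (minimum zero) up to the full honey gap. The range is a starting point that still needs validation. Show both gaps, and label the honey gap an upper estimate.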